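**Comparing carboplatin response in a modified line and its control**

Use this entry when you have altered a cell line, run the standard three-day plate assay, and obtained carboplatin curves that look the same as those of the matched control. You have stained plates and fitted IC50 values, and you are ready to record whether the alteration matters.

1. **Repeat with 72-hour and 120-hour exposures before recording "unchanged."** This step matters most, because early staining can miss even large resistance, probably by including damaged cells that have yet to die. Clean replicates or a positive result with a different compound cannot show that you waited long enough.
2. **Seed lightly and fix one plate at dosing.** Start with 2,500 to 5,000 cells per well in a 96-well plate, since untreated cells must keep multiplying until the end.
3. **Add dilutions at the low end.** Prolonged treatment usually reduces the IC50.
4. **Calculate IC50(modified)/IC50(control) at both times in three or more independent runs.** Use each line's own same-day untreated wells as 100%, because baselines differ.
5. **Verify any late gap.** Use the dosing-day plate to correct for growth rate, which can mimic resistance, and check PARP and caspase-3 cleavage for independent evidence of death.
6. **Write the duration beside every ratio.** The five-day choice rests on sparse evidence and may not suit your line, so your conclusion covers only the times you examined.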